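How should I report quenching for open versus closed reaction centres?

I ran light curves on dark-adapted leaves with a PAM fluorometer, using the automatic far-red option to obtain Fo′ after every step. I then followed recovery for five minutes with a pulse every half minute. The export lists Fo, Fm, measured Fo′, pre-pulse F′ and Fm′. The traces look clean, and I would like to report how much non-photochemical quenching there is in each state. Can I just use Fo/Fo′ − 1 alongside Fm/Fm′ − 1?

What stands out is that far-red was on for Fo′ and off for Fo. On some instruments, that option also makes the measuring light slightly brighter. You are interpreting a tiny difference between those signals, so much of the quenching can vanish while the traces still look perfect.

To find out, toggle far-red over an inert fluorescent reference using your light-curve settings, and check for offsets with something non-fluorescent. If the reference rises by, say, 1%, divide every value collected under far-red by 1.01. If it stays flat, skip that correction.

Your expression also needs rescaling to (Fo/Fo′ − 1) × Fm/Fo, or it will be at least five times too small in healthy leaves. Before evaluating either formula, deduct a fixed photosystem I signal from all columns, testing values near 30% of Fo. Never substitute an Fo′ calculated from Fm′, which presupposes equal quenching in both states.

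Finally, fit a line for each leaf with y = Fm/F′ − 1 and x = Fm/Fm′ − 1, using recovery points with reopened centres. Both coordinates come from the same second, so the slope checks your open/closed ratio without a delay for relaxation.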